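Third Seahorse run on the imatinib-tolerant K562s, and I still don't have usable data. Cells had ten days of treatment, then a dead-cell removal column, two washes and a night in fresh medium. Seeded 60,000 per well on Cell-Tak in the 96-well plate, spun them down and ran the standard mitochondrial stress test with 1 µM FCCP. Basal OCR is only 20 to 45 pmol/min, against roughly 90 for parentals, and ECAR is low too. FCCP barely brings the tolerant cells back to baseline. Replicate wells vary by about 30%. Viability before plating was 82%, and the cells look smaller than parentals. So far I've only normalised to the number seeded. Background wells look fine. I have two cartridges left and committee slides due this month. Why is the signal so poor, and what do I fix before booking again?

My best bet is too little live cell mass per well, compounded by uneven attachment. Smaller cells at 82% viability could explain much of the low OCR and ECAR, although tolerant cells may also be quiescent. The weak FCCP response needs separate attention.

Before booking, check these:

- Test attachment without a cartridge. Plate 60,000, 100,000 and 140,000 live cells in 50 µL serum-free assay medium on fresh, properly neutralised Cell-Tak. Spin at 200 × g for one minute without braking, rest 25 minutes at 37°C without CO2, then top up gently. Image before and after, and choose the densest even monolayer.
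- Check Annexin V after overnight recovery, since dye exclusion misses early apoptosis. If death is continuing, move the column to assay day and aim for over 90% viability.
- Confirm the medium is pH 7.4, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.

Use one cartridge to test two densities against 0.25, 0.5, 1 and 2 µM FCCP in both populations. Include wells without oligomycin, which can suppress the subsequent FCCP peak. Save the last for the comparison, with at least six wells per group, normalised to imaged counts.

If OCR scales with density and replicates tighten, persistently low respiration is probably real. Measure protein per cell in parallel pellets to show your committee how much size explains. Imatinib usually washes out quickly, but lingering inhibition could also lower metabolism, so blot those pellets for phospho- and total BCR-ABL against parentals if you plan to call the cells uninhibited.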